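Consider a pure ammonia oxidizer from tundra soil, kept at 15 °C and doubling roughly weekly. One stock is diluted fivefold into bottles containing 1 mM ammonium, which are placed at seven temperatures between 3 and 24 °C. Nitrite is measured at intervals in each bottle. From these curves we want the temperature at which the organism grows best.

At constant yield, nitrite tracks biomass. Since the inoculum brings both in proportion, nitrite follows N(t) ≈ N(0)exp(μt), and the slope of ln N over the exponential segment estimates μ.

But whose rate is this? Regrowth from an inoculum fraction f takes log2(1/f) doublings, here 2.3. The first curve therefore describes cells only a couple of generations removed from 15 °C. If warmth harms them cumulatively, which is plausible but untested, they can lead at first and fail later. Even two passages supply under five doublings, and the decline may still be under way.

So we must write μ(T, p), with p the passage number, and measure its dependence on p. Propagate triplicates at the leading temperature, its neighbors and 15 °C for at least three passages, always diluting fivefold at the same nitrite level. Exclude any T where μ or final nitrite keeps dropping relative to 15 °C, extending doubtful series. The optimum maximizes μ among those left. If nothing drifts, the first answer stands.

Finally, each passage lasts about ln(1/f)/μ, so the tiny rates at the cold end call for a year or more.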